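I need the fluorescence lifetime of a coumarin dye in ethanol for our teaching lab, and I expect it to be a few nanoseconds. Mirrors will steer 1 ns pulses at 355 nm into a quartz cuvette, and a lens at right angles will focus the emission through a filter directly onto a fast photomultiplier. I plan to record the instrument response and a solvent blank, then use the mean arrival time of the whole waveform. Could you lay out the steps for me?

Using the whole waveform is right for your setup. It becomes a problem when ultraviolet excitation and returning emission share a fiber that adds its own fluorescence. In one germanium-core double-clad fiber, with 355 nm light launched into the cladding, that glow arrives before the sample's and pulls the calculated lifetime down unless it is removed. Your light travels by mirrors and a lens, so there is no fiber background to gate out.

1. Dilute the dye to an absorbance below about 0.1 at its absorption peak to limit reabsorption. Cap the cuvette and hold its temperature steady.

2. Excite with vertically polarized light and set an emission polarizer at 54.7 degrees, so that molecular rotation does not affect the decay.

3. Check that the detector responds linearly. Halving the excitation should halve the signal without changing its shape.

4. Record the instrument response with a dilute scattering suspension in the cuvette, replacing the emission filter with suitable attenuation. Keep the geometry, trigger and detector voltage that you will use for the dye.

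5. Restore the filter and record pure ethanol and then the dye under identical conditions. Include some baseline before the pulse, and continue for about ten lifetimes after it.

6. Remove the baseline offset from each trace, and subtract the ethanol trace from the dye trace.

7. For both the corrected dye trace and the instrument response, calculate the mean time as Σ[t × I(t)] / ΣI(t), where I(t) is the signal at time t. The lifetime is the dye's mean time minus the response's.

8. Repeat with freshly prepared solutions to estimate the uncertainty, and note whether they were air-saturated.

Trimming the front of your pulse would discard real dye emission and make the lifetime too long. Keep the full rise and decay, and analyze the blank-corrected waveform as you proposed.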